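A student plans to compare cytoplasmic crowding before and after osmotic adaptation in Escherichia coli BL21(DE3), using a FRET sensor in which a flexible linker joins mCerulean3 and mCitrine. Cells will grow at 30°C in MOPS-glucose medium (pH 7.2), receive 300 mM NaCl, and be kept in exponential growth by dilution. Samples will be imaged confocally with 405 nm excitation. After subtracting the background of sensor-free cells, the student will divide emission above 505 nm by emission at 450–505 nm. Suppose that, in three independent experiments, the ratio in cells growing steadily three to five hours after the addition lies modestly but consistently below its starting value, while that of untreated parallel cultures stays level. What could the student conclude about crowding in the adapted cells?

Let's begin with what makes this ratio a crowding measure. Such sensors are calibrated as purified, matured protein in buffered solutions of crowders, where compression raises FRET. We need the fluorophores to behave comparably in cells.

Could the adapted cytoplasm dim the acceptor? Yellow proteins can respond to pH and chloride, but mCitrine resists chloride and has a pKa near 5.7. We would need substantial, lasting acidification, which is unlikely in steadily growing cells at external pH 7.2.

Growing cells also contain immature sensor, and salt may slow growth, allowing more maturation. More mature acceptor would raise the ratio, opposing our observation. More mature donor could lower it by diluting the contribution from directly excited acceptor, but mCitrine absorbs weakly at 405 nm. If that contribution is roughly a tenth of the signal, even a 10% change in donor maturity shifts the ratio by only about 1%, before any offset from the acceptor.

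Finally, calibration solutions are uniform, whereas cytoplasm contains crowders of many sizes that can associate and segregate. The sensor still reports the compression it experiences, but we cannot convert that directly into total macromolecule concentration.

With reproducible results and level controls, the student can reasonably conclude that effective crowding, as felt by this probe, is modestly lower in adapted cells than before the salt. Adaptation has more than reversed the compression expected from the initial water loss. This does not show that the cells contain less macromolecule per volume, since altered organisation could give the same result.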